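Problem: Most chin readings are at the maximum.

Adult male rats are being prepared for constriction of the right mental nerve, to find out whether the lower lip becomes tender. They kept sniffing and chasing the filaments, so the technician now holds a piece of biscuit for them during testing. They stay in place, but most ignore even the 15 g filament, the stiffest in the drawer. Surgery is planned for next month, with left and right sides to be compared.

Likely cause: The filaments are too weak. Chin thresholds in feeding rats average about 16–32 g, so recording nonresponses as 15 g hides both the baseline and later changes.

Remedy: Keep the biscuit. Train for about 12 days until rats rear and eat continuously from your fingers, removing the food whenever they snatch. With ethical approval, fast them overnight before testing, and keep fasting and rewards constant.

Collect three new baselines using 1.6, 2, 4, 8, 15, 26, 33 and 40 g. Start at 8 g, stepping down after a flinch and up otherwise, for six responses around threshold. Calculate grams as 10^(X + 0.20k), where X is log10 of the final force and k comes from Dixon's table. Flag complete nonresponses as 40 g.

After surgery: Compare each side with its own baseline and with shams. The uninjured threshold can roughly double within three weeks, making an unchanged injured side look tender. Evidence for this drift is limited, so plot both sides separately to check for it.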